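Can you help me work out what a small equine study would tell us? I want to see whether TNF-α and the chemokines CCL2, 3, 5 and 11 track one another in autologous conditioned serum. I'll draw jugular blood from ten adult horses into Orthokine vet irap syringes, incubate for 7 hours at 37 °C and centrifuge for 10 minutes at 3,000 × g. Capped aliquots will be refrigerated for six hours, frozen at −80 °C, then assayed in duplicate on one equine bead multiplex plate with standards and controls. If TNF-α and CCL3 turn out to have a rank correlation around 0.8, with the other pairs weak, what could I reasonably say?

A monocyte in that syringe meets glass beads and a forming clot, then spends seven warm hours responding. That is long enough to secrete both TNF-α and CCL3, while platelets release stored mediators early. Horses with more numerous or more responsive monocytes could therefore rank high for both, which would be real covariation without either protein driving the other.

Centrifugation then separates the serum from its producers. Continued secretion or degradation during refrigeration would have to reorder the horses to matter, which is unlikely in cold, capped, essentially cell-free aliquots over six hours.

The main limit is precision. With ten horses, a correlation of 0.8 has a rough 95% interval of 0.3 to 0.95, and as the best of ten pairs it is borderline after correction.

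Provided both analytes are within the quantifiable range, you could say that TNF-α and CCL3 were positively associated in seven-hour conditioned serum, an exploratory finding consistent with shared leukocyte activation. The weak pairs would not establish independence. Showing that conditioning produced the association would require paired unincubated serum and leukocyte counts, ideally in new horses.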